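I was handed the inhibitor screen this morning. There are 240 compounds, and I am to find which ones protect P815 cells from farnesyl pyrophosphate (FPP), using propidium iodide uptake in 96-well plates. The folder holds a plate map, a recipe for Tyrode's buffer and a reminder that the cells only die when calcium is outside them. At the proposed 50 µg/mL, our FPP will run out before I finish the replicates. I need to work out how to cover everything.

I should give FPP first and calcium last. Tyrode's already contains calcium, which can precipitate FPP in the well however I prepare the stock. I'll wash the cells free of calcium, preincubate them with compounds in 0.9% NaCl plus dye, and add FPP. After 10 minutes, I'll start every well with 2 mM CaCl₂ and read for an hour. Death should become detectable around 9–12 µg/mL, though screening may need 12–30. Since the buffers differ in more than calcium, my pilot titration will check both orders in saline.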